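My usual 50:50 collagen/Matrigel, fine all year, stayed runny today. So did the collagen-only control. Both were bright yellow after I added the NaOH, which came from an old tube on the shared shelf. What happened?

The collagen almost certainly wasn't neutralised, and the old NaOH is the prime suspect. Bright yellow phenol red means a pH below about 6.8, and collagen gels poorly while acidic. Your collagen-only control points away from the Matrigel.

NaOH absorbs carbon dioxide and loses strength in a repeatedly opened tube. It could also have been 0.1 M when you expected 1 M. Make or open fresh 1 M NaOH and try 200 µL of your usual collagen mix on ice. For stock in 0.02 M acetic acid, start with about 23 µL per mL of collagen stock. Mix well and aim for salmon pink, or pH 7.2 to 7.6 on a strip. It should turn cloudy and set within about 30 minutes at 37°C.

If it stays yellow, check your volumes, the 10x buffer and whether the collagen is a new lot in stronger acid. If the pH is right but it stays runny, try another collagen bottle.

Discard today's gels, and next time confirm the colour before adding Matrigel or cells. Keeping your own small, dated, tightly capped plastic aliquots of NaOH should prevent a repeat.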